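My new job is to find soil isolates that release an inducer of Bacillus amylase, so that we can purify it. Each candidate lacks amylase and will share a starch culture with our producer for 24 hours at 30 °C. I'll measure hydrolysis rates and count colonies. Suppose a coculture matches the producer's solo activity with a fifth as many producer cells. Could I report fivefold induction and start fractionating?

In that ratio, only the denominator would have moved. Whenever a total is insensitive to how many individuals contribute, removing some makes the rest look more productive, whatever removed them.

Secreted amylase can be such a total, levelling off with density, probably through repression by starch breakdown products. If a fifth of the population still reaches the plateau, any ordinary competitor would give this result. Per-cell scaling would set my expectation about five times too low, and I could spend months purifying a signal that doesn't exist.

I can't claim induction until I know what that smaller population makes by itself. I'll grow the producer alone to final densities from below a fifth of its usual count up to the full count, with the same starch and harvest time, and compare saturating and proportional fits. Candidates need checking across their own density ranges too, where they should read zero. My expectation will be the sum of these curves at coculture counts, with the plain monoculture sum as a benchmark. Only an excess beyond fitting and counting error will justify looking for an inducer.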